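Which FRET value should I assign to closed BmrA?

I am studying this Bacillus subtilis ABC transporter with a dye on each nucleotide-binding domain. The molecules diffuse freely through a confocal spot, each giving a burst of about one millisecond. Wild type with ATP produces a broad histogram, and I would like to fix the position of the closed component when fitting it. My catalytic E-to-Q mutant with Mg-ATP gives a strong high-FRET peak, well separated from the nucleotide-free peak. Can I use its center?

Yes, that is a sound use of the mutant.

Such mutants cause trouble when someone needs each molecule to remain closed for minutes, for instance when timing photobleaching on a surface. The domains can separate without hydrolyzing ATP, sometimes as soon as they would in wild type, and those openings then get counted as dye loss.

You see each molecule for about a millisecond. Even with a closed lifetime of only one second, roughly one closed molecule in a thousand would open during its burst. You just need plenty of closed molecules, and your strong, separate peak shows that you have them. Go ahead in the ordinary way.

1. Prepare the mutant with 5 mM Mg-ATP, matching the wild type's dyes, labeling sites, buffer, temperature and any substrate. Keep the ligands at full concentration when diluting the protein.

2. Incubate until successive histograms show a steady high-FRET fraction.

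3. Record mutant, nucleotide-free protein and cycling wild type with identical optical settings, diluted enough that two molecules rarely cross the spot together.

4. Select bursts with the same thresholds throughout, and remove donor-only events. Apply your usual corrections for background, donor leakage, direct acceptor excitation and relative detection efficiency.

5. Fit the mutant histogram with a high-FRET component and, if needed, a low-FRET one. Take the center of the high component, since the overall mean would include any open or inactive molecules.

6. Fix that center in the wild-type fit, let the amplitudes vary, and inspect the residuals. Repeat with an independent preparation to estimate the uncertainty.

Report the value as the FRET efficiency of the ATP-bound closed mutant. If the corresponding wild-type component is small, that is plausible, because a cycling transporter may spend little time closed. You do not need a second trap or a dwell-time measurement for this assignment.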